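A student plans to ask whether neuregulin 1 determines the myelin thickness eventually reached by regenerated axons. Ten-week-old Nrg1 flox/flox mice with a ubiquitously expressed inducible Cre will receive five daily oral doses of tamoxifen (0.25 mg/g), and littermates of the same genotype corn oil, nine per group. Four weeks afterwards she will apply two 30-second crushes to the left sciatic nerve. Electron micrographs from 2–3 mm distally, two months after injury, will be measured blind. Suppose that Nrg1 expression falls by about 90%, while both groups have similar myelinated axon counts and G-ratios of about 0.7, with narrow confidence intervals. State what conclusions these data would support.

I first ask what separates these groups besides NRG1. Genotype, oil and surgery are shared, but only one group experiences tamoxifen and activated Cre, so their effects would not cancel. Either might impair repair, which would matter if that group had thinner myelin. Here, though, there is no defect to misattribute. To conceal a requirement for NRG1, the treatment would have to thicken myelin by almost exactly the amount lost, about three months after dosing. With four weeks of washout before injury, I find that unlikely.

Could the remaining 10% of expression be enough? Recombination happens cell by cell, so the remainder probably comes largely from a minority of cells that escaped deletion. Axonal NRG1 acts locally, and those few neurons could hardly sustain normal myelin across the nerve. Selective regeneration of their axons should also lower the myelinated axon count, which is unchanged. This reasoning holds provided that the reduction applies to the motor and sensory neurons supplying the nerve, as I would expect with a ubiquitous driver.

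I would conclude that normal adult NRG1 levels are not required for regenerated axons to reach control myelin thickness and numbers by two months, at this site just distal to the crush. G-ratios near 0.7 indicate substantial remyelination, and the narrow intervals exclude a large lasting deficit. The data leave open whether NRG1 speeds early remyelination, affects functional recovery or is replaced by other signals, and they do not strictly test its complete absence.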